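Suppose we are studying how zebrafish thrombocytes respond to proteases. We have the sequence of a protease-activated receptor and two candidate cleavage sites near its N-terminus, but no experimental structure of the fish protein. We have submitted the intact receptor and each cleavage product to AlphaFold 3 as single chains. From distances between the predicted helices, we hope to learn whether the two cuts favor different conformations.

Consider how each distance arises. The predictor positions all residues together, having learned from structures in which open receptors commonly hold a partner. Our jobs supply no partner, but the disordered C-terminal tail can fill the vacant cavity. The measured opening thus depends on the N-terminus, the training bias, and the tail's placement.

Low pLDDT only reports uncertainty about that placement, and erasing coordinates moves no helix. It follows that removing the tail's influence requires removing it from the input and predicting again.

1. Establish a baseline by counting the original models with an inserted tail and comparing their opening with the others.
2. End the sequence just after helix 8, guided by related structures and the fall in pLDDT. Verify that this helix folds and that a neighboring cut behaves similarly.
3. Give every form that same endpoint. Omit the signal peptide, and start each product at its cleavage site.
4. Run each form separately with 20 seeds and five models per seed. Note whether the N-terminus enters the ligand pocket, including in the uncleaved form.
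5. Measure the Cα distances from 3.50 to 6.36 and from 5.58 to 8.47, in generic numbering, plus two across the ligand pocket. Plot each pair as a two-dimensional histogram, marking active and inactive structures of relatives.
6. Compare each form with and without its tail. Lost opening implicates the tail, while persistent opening may come from N-terminal docking or training bias. The tail's effect has no established size, so this step supplies your estimate.
7. Compare the truncated forms, whose inputs now differ only at the N-terminus.

Because the predictor does not sample thermal equilibrium, the differences are hypotheses for mutagenesis or signaling assays. If this receptor naturally binds its own tail, truncation will also have removed real regulation.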